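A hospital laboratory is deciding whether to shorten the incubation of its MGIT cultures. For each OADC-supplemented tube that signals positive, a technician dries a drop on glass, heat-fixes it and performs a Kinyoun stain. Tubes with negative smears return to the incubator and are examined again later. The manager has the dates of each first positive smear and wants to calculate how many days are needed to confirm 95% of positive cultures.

**1. What would calculating straight from these dates get wrong?**

It could overestimate the time needed. Heat-fixed albumin holds bacilli poorly, so many wash away and confirmation comes late.

**2. How should new smears be prepared?**

Air-dry them and heat at 65°C for 2 hours. Before staining, expose them uncovered to UV-C for 10 minutes at about 3.5 mW/cm², or for at least 4 hours under a closed cabinet's germicidal lamp.

**3. Is extra adhesive necessary?**

No. UV-C makes the albumin already supplied by OADC an effective adhesive.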